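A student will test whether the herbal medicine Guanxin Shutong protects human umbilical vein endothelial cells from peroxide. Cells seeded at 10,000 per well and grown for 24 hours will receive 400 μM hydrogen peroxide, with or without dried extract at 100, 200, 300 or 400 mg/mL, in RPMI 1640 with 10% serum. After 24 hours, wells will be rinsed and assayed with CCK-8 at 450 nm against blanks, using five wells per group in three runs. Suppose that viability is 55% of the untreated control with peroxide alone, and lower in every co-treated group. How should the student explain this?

Picture what a cell meets when the treatment goes on. An extract at 100 to 400 mg/mL is 10 to 40% weight per volume. If even half of it dissolves as molecules averaging 300 Da, it adds roughly 170 to 670 mOsm/kg to a medium near 290, and salts would add more. Water leaves the cell within seconds to minutes. The cell shrinks, tries to recover by taking up ions, and remains under that stress for 24 hours. It also meets plant phenolics and other active compounds at hundreds of times the usual culture doses, possibly with altered pH and settling solids. These conditions are likely to kill or detach endothelial cells without any peroxide.

The peroxide, meanwhile, is largely consumed within the first few hours, so most of the incubation is exposure to concentrated extract. Any early antioxidant benefit would be overwhelmed by the time of measurement, and the rinse would remove the loosened cells.

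Extract colour or direct reduction of the CCK-8 reagent could also distort the reading. However, rinsing removes most of the extract, and any residue would tend to raise the signal, so this is a poor explanation for values below 55%.

The student should attribute the result most probably to osmotic and chemical toxicity from an excessive dose. It does not show that the medicine worsens oxidative injury or cannot protect at tolerable concentrations. First check whether mg/mL was meant to be μg/mL, a thousandfold difference. Then test extract alone, measure the osmolality and pH of the dosed medium, and include cell-free extract blanks. Repeat the peroxide challenge only at doses that leave viability near normal, starting with a rough range of 10 to 400 μg/mL.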